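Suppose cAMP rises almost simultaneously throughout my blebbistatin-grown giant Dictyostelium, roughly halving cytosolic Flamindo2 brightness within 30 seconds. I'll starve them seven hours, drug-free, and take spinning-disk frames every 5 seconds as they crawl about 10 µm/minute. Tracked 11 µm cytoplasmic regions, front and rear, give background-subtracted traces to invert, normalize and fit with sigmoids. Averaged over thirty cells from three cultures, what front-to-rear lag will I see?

The mean lag should be about zero, probably within a second or two. Front and rear dim together, so their fitted midpoints should coincide, with individual cells scattering either way.

Could uneven sensor levels or crawling fake a travelling wave? Normalizing each trace removes steady brightness differences, so an artefact would need to change during the response, rival a twofold dimming and consistently favour one end. The cells move only about 5 µm in 30 seconds, the tracked regions average over a broad patch of cytoplasm, and confocal sectioning limits thickness effects. Shape changes should therefore mostly add scatter. Roughly six frames span the transition, enough to place midpoints between frames.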